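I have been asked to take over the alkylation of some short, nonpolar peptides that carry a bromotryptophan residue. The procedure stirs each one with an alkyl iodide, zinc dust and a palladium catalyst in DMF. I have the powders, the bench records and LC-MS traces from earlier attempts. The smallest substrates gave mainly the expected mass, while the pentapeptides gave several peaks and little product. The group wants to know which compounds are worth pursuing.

A quick verdict would write off the pentapeptides as unreactive, when they may simply never have dissolved. Hydrophobic peptides that dissolve poorly in DMF tend to stall in Negishi couplings and shed bromine. Pushing them with heat or more reagents would probably waste material.

I will first look for a peak 78 Da below each bromine-79 starting mass, then see whether each powder dissolves in DMF at the working concentration. Those that do can stay in DMF. For the rest, I will repeat the coupling in dry, degassed 3:2 DMF/DMSO, checking dissolution again. Going all the way to DMSO is tempting, since the reaction tolerates it, but mixtures that are mostly DMF tend to give more product.

The best ratio is not well established, so I will run 3:1 beside it with everything else unchanged. I will integrate product, bromide and debrominated peptide separately at 220 nm, aiming for 80–90% product and under 10% debromination. Only then will I judge the compounds, remembering that 7-bromo isomers react less readily and that methionine peptides may fail regardless.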